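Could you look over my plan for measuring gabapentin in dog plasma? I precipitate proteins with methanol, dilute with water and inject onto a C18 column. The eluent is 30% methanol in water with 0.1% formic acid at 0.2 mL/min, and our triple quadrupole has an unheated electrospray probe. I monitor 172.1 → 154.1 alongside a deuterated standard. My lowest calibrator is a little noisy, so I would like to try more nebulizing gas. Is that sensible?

Yes, go ahead. Extra gas can backfire when an unheated probe sprays acetonitrile-rich eluent, because an amine's signal can move into [M+ACN+H]⁺, 41 units higher. Then [M+H]⁺ fades while total signal grows, and the adduct may quantify better. Your extraction and eluent use methanol, so there is no acetonitrile to form that ion.

Keep 172.1 as the precursor. Raise the gas in steps, inject your lowest extracted calibrator at each, and fix the setting with the best repeatable signal-to-noise ratio. Then confirm accuracy within ±20% and a CV of at most 20% there.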